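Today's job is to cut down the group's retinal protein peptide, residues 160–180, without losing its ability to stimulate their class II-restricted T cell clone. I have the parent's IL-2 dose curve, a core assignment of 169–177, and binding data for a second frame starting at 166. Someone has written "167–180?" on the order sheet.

I'll choose 165–180, keeping the native sequence through P-4. Starting at 167 saves the usual backbone contacts but could lose severalfold potency, which glycine padding would only partly restore. Residue 166 stays despite anchoring the second frame, because cutting it could cost more than the competition. The evidence behind this default is thin, so I'll titrate starts at 165, 166 and 167 against the parent, with the C-terminus and end chemistry matched. I'll go shorter only if both EC50 and maximal response hold across repeats.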